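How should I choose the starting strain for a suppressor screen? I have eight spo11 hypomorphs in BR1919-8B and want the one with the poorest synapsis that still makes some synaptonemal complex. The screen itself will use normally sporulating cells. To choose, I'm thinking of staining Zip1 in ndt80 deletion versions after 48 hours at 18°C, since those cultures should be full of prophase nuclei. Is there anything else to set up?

Make the choice in NDT80 strains, because arrest could hide your best candidate. After 48 hours of arrest at 18°C in this background, some severe hypomorphs go from rare, partial synaptonemal complex (SC) to some SC in nearly all prophase nuclei. Continued break formation is the likely reason, though existing breaks may just get longer to engage the homolog. People who handle these alleles find that others hardly respond. The gaps can shift, and possibly the order, so you could build the screen on the wrong allele. A wild-type control won't alert you, as it synapses fully in either case.

I recommend the following, although its ranking accuracy hasn't been measured against arrest.

1. Sporulate isogenic NDT80 diploids at the one temperature you will use for the screen, since many spo11 alleles are cold sensitive.
2. Harvest near peak SC, at 30 hours for 18°C, 24 hours for 22°C or 15 hours for 31.5°C.
3. Stain spreads for Zip1 and Red1. Red1 marks prophase and roughly matches stages.
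4. Score at least 100 Red1-positive nuclei per strain. Zero or one Zip1 line means no SC, two or more means partial SC, and lines throughout mean full SC.

If you need arrest for later work, first score the alleles both ways in replicate cultures. Check that arrested cells don't divide, and that in both arms wild type makes full SC and a spo11-null doesn't. Agreement in both partial and full SC clears arrest for those alleles, that duration and that temperature. If the scores disagree, use the NDT80 values and report arrest separately. Disagreement won't tell you the cause, and a modest gain may only mean fewer early-prophase nuclei.

Start your screen with the allele that makes the least SC in NDT80 cells while still making some.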